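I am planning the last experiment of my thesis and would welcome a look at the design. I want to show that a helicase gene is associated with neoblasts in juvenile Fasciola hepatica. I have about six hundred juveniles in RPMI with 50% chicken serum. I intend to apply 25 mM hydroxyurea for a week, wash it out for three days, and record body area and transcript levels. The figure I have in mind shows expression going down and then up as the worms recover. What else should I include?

The most important change is to your prediction, because a true neoblast transcript will probably still be low on your last day. Expect body area to increase by about a fifth after washout while EdU-positive nuclei, under continuous labelling, stay near a seventh of untreated numbers. Demanding a rebound could make you reject the right gene.

1. Collect treated and age-matched untreated worms at the end of treatment and the end of washout. Replace the hydroxyurea daily, as it is unstable in solution.

2. Add EdU on identical schedules in both groups. Continuous labelling at 500 µM also marks descendants, so give separate worms a final 24-hour pulse to measure current proliferation.

3. Measure nanos and argonaute with the helicase, and divide every readout by its age-matched control. Use the markers to judge how far a transcript should fall, since mRNA need not follow nuclear counts proportionally.

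4. Advance the helicase if it falls with the markers and remains low while they and EdU remain low. A rise without them points towards general growth or relief from drug stress. If proliferation does return in your worms, the helicase should return too.

5. If you want a rebound figure, first pilot lower doses, shorter exposures and longer washouts. Choose the mildest treatment that suppresses labelling, and verify that labelling comes back. Growth inhibition appears from about 10 mM, but that dose is not known to be reversible.

6. Cross-check with seven days without serum, which should leave about a fifth as many labelled nuclei and lower marker expression. Then confirm specificity by in situ co-localisation.

The evidence for failed recovery is narrow, covering only this regimen and a three-day washout, and the transcript response is inferred from cell counts. Avoid claiming that the cells die or are permanently lost. Your own EdU pulses will show which expectation applies.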